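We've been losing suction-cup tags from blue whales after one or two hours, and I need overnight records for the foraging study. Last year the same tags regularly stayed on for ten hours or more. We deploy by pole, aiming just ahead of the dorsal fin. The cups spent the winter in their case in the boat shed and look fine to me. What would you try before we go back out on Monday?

I'd replace the cups before Monday. Months in a case, with temperature swings and perhaps fuel fumes, can leave them distorted, stiff or contaminated enough to leak while looking fine. Order a full set plus spares today, in the same material and size as last year's.

Meanwhile, wash the old ones in mild detergent, rinse thoroughly, and flex each lip under a bright light to find nicks. Stick the assembled tags to wet, smooth acrylic or glass, submerge them in cold seawater, and leave them overnight under a steady pull of a few hundred grams. Compare with new cups if you can. Old cups dropping first largely settles it, though passing doesn't prove they'll hold on a whale. If replacements can't arrive, borrow some or use your best performers.

Next I'd suspect the release system, if your tags have one. Cracked vent tubing, a loose plug or a corroded burn wire can let water in, so replace anything doubtful and check the timer and time zone. Run the overnight test with the release programmed as for deployment. Nearly identical attachment times would point toward a setting.

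If everything holds, review the deployment videos and the last minutes of each record. Early sliding suggests poor seating, so check the pole holder and aim for a firm, square contact with all cups. Just ahead of a blue whale's dorsal fin is also well aft, where the body flexes, so I'd move forward to the broad back, around or just behind the level of the flippers. Sudden loss during lunges suggests drag, so point the tag into the flow. Cups coming back full of skin suggest sloughing, and your best option then is to choose animals with smooth, unpeeling skin.

On Monday, tag as late in the afternoon as you safely can, so that even ten hours covers most of the night. Afterward, store the cups indoors with nothing pressing on their rims.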